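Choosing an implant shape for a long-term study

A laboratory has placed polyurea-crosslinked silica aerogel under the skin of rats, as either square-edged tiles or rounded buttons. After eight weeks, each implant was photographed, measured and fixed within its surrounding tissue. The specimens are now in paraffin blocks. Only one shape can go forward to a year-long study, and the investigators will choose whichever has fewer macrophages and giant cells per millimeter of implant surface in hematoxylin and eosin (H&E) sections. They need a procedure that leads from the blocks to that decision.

The usual approach is to collect sections on poly-L-lysine, silane or Superfrost slides, stain them and count. Its flaw is that this aerogel, although it survives paraffin processing and cutting, readily detaches from those slides early in staining. An implant-shaped gap remains, and adherent cells may leave with the material. The shape with the lower count could simply be the one that lost more cells.

Use glass slides coated with egg albumin, which can retain the aerogel through H&E and coverslipping.

1. Gather the retrieval records of each implant's presence, size and condition.
2. Name egg albumin-coated glass in the histology request for both groups.
3. Cut at 5 µm and take spares, since the hard implant may not slice evenly at first.
4. Stain one trial section alongside a section of unimplanted aerogel. Evidence for the coating is limited, so inspect both before dewaxing and after coverslipping. Absence at the first inspection points to cutting or transfer, whereas loss between inspections means failed adhesion. Proceed once retention is confirmed.
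5. Recut onto albumin any block whose slides show a gap. If none of the block remains, score the surrounding tissue and mark the implant area and disrupted interface as not assessable. A gap alone never establishes degradation.
6. Tell the scorer which coating was used and supply the unimplanted control. The aerogel itself takes up some stain and may show striations, dark patches and unfocused areas.
7. For each animal, divide the cells counted along intact interface by the length of that interface in millimeters. Exclude disrupted stretches from both numbers, and report how much was excluded in each group.
8. Compare the shapes using these per-animal values. If either group has little intact interface, obtain better sections before choosing.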